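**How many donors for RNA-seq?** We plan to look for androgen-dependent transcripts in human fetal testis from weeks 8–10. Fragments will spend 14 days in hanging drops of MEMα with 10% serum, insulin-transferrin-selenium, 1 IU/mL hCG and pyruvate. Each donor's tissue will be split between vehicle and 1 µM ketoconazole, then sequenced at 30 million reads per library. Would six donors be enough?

**Best answer.** That depends on how far apart your groups are in androgen, and your medium stimulates the very pathway that your drug inhibits. A partly blocked pathway can sometimes deliver plenty of product when driven harder. Here, hCG could keep Leydig cells supplying testosterone despite the ketoconazole. You would then be sequencing two androgen-replete groups, and would miss dependent genes however many donors you added.

Leave hCG out of the base medium, because it can mask ketoconazole's suppression, probably through that compensation. Give 1 IU/mL only to a separate arm, to show that the tissue responds. Unstimulated explants make enough testosterone to reveal inhibition, and at your ages you can expect a fall of roughly 70%.

Results differ between laboratories, so check yours before paying for libraries. Collect all the medium every 48 hours, pool it per fragment over the 14 days, and measure testosterone by LC-MS/MS against the same donor's vehicle mean. Once suppression is confirmed, sequence a few pairs and use their variability to set the donor number.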